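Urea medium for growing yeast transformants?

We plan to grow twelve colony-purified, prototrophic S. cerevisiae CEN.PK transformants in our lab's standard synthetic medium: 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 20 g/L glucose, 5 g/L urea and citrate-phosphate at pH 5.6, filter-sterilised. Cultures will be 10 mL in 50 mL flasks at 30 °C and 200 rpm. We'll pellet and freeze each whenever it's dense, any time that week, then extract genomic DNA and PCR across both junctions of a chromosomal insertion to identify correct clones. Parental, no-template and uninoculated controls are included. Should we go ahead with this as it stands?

The unusual ingredient is urea, so the first question is whether these cells can live on it as their only nitrogen source. S. cerevisiae uses urea amidolyase to break it down, and that enzyme needs biotin, which your yeast nitrogen base supplies along with the other vitamins. Your transformants are prototrophic, so leaving out amino acids costs them nothing essential, and 5 g/L urea is ample nitrogen for 20 g/L glucose. Filter sterilisation also avoids the decomposition you would get in an autoclave.

Next I would ask whether the medium turns hostile over several days. Growth on urea avoids most of the acidification caused by ammonium uptake, and this yeast has no urease to drive a large alkaline swing. The buffer at pH 5.6 limits what drift remains. Citrate does bind metals, but this is your established recipe, and a modest reduction in yield would still leave far more cells in 10 mL than PCR requires.

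The loose harvest time would matter if you were measuring expression or comparing growth, since some flasks will be well into stationary phase. Here you are reading a DNA sequence arrangement that stays the same as the culture ages. Older cells have tougher walls and digest more slowly with lytic enzymes, but ordinary yeast genomic preparations recover plenty of template from saturated cultures. Medium components leave with the supernatant and during extraction.

Finally, there is no selection in the flasks. That could lose you a plasmid, but a chromosomal insertion in a colony-purified clone should persist through the handful of generations involved, and a rare revertant would not erase the junction bands. Amplifying both junctions tests placement at each end, while your parental and no-template controls expose misleading products and the uninoculated flask checks the medium.

Yes, go ahead exactly as written. I am very confident that this will give you DNA suitable for identifying the correct clones, and I would not add anything.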